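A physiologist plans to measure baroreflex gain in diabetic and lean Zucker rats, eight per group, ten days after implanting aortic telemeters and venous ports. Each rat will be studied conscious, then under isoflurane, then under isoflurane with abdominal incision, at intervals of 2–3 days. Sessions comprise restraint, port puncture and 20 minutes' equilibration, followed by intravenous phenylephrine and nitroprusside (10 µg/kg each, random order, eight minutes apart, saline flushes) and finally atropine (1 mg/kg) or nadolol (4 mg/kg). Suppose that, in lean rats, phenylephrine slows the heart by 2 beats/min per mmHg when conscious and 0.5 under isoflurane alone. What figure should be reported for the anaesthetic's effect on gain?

The arithmetic gives a fall of 1.5 beats/min per mmHg, or 75%. Attributing it to isoflurane depends on what else differs between the sessions.

The conscious session always comes first, so carry-over would not cancel within each rat. Residual atropine or nadolol could blunt reflex slowing, but substantial blockade would have to persist to remove three quarters of the response. Atropine clears within hours, and 2–3 days should leave little nadolol in a rat. Nadolol also spares the vagal limb, which supplies most of this rapid bradycardia. Single, brief vasoactive boluses are unlikely to cause lasting desensitisation, while habituation and further recovery from implantation would tend to raise gain. Similar pre-induction heart rates across sessions would be a useful check.

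Restraint does not fully cancel either, because only the conscious rat experiences it during measurement. Stress tends to suppress reflex bradycardia, so any remaining after equilibration would make the anaesthetic's effect look smaller. Even if the unstressed gain were 2.5, the reduction would only move from 75% to 80%.

Isoflurane also lowers resting pressure and can weaken the pressor response to phenylephrine. Dividing by the measured pressure rise largely accounts for the weaker stimulus. A shift along the sigmoid reflex curve may contribute, but this is part of the anaesthetic's effect on gain at the prevailing pressure, and only limits claims about maximum gain.

The figure to report is a 75% reduction in phenylephrine-evoked bradycardic gain in lean rats, from 2 to 0.5 beats/min per mmHg, relative to the conscious, restrained state. It should be accompanied by the isoflurane concentration and baseline pressures and heart rates. The nitroprusside response, diabetic rats and incision each need their own figure.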